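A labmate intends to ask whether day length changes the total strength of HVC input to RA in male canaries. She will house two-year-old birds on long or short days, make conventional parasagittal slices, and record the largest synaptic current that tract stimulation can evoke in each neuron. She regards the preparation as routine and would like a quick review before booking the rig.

The usual approach is to cut straight and treat the response plateau as total input, but a plateau shows only that the electrodes have nothing more to recruit. In male zebra finches, straight parasagittal slices may plateau at smaller currents than slices tilted by 26°. Whether canaries benefit from that angle is something she should test before adopting it.

I would add a few birds of the same age, all on one light schedule. After a midline cut, one hemisphere should be sliced conventionally and its partner attached by its dorsal surface to a 26° ramp. Left and right should take turns on the ramp, and cutting order should alternate too. Using one fixed procedure to pick the electrode pair, she should measure single-fiber as well as maximal currents in several neurons per slice.

Repeatedly higher plateaus with comparable single-fiber responses identify the cut that recruits more axons. Should the ramp give no improvement, she should confirm that it slopes the right way. She should then use the better cut for both long-day and short-day birds, keeping the conventional one if they tie.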